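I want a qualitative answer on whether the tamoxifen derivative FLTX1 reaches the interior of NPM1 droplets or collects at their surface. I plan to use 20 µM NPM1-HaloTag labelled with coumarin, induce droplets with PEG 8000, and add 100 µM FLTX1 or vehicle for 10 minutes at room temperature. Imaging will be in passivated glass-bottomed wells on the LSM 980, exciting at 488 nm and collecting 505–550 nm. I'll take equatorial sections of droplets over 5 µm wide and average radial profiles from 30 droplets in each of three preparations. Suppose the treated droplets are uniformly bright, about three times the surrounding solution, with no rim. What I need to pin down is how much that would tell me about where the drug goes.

Let's ask what can emit at 505–550 nm under 488 nm light. FLTX1's NBD fluorophore suits those settings. The coumarin is concentrated in the droplets, so any leakage would also look like uniform filling, but the usual HaloTag coumarin absorbs in the near ultraviolet and is barely excited at 488 nm. It would have to supply most of the interior signal to mislead us, and vehicle droplets at identical settings would show that plainly. We expect them to be nearly dark.

Now suppose the drug stayed at the surface. Could blur fill in the centre? With a high-aperture objective and a pinhole near one Airy unit, our section is roughly a micrometre thick, against droplets over 5 µm wide. We would see a bright ring around a dim centre. Out-of-focus light could not plausibly turn that into a flat profile three times brighter than the solution.

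We should also remember that NBD fluoresces more strongly in less polar surroundings. That could explain much or even all of the threefold contrast, but the molecules must be inside to brighten there. Hiding a substantial surface layer would require selective quenching that happened to leave the profile flat, which is unlikely.

So we would have our qualitative answer: FLTX1 reaches the interior of these NPM1 droplets within 10 minutes and is spread evenly at optical resolution, with no detectable surface accumulation. We should report the threefold figure as a fluorescence ratio, since it need not equal the concentration ratio.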